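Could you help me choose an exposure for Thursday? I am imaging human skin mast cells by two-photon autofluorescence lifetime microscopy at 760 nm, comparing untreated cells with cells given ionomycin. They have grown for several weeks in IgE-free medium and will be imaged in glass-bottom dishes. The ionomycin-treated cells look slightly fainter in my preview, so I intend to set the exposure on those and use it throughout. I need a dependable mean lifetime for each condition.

Your plan is sound. The brightness order needs rethinking when you move into living dermis, where long-lifetime cells become roughly 2.5 to 3 times dimmer than short-lifetime cells and are easily missed. A much smaller reversal occurs in IgE-sensitized cultures and frozen sections. Your cells are unsensitized and in dishes, so expect the resting, long-lifetime cells to be about 1.4 times brighter, which agrees with your preview.

Take a short pilot of the ionomycin dish at a power that leaves the cells unharmed. Read the photon counts with the binning you will use for fitting, and set exposure to pilot time × required photons / pilot photons. For example, if you have half the photons your fit needs, double the time.

Keep that power, exposure and binning for both conditions. Fit two exponentials and calculate τm = (a1τ1 + a2τ2)/(a1 + a2), where a denotes amplitude and τ lifetime. Then compare the conditions across your replicate cultures. The untreated cells should have photons to spare, so go ahead on Thursday.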